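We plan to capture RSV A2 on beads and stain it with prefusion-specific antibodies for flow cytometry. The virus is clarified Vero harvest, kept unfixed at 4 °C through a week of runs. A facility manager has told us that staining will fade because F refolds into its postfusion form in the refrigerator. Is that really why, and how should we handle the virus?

Refolding is a possible explanation, but it has not been demonstrated in such stocks. The loss itself is real: the prefusion share drops steeply in one refrigerated day and is nearly gone in three.

1. Harvest at 60–63 hours, scraping and clarifying cold. Do not sonicate, since sonicated stocks in particular can start with little prefusion F.
2. Stain unfixed virus on harvest day only. Later runs would make good antibodies look weak.
3. For the rest of the week, fix fresh virus with about 0.05% formaldehyde for 24 hours at 25 °C, then dialyze into 550 mM sodium chloride. Virus treated this way loses prefusion F more slowly.
4. Record whether your percentage refers to formaldehyde or formalin, because the two differ in strength.
5. Confirm inactivation separately before treating the beads as noninfectious.
6. Follow each batch by sandwich ELISA against a stabilized prefusion standard, dividing prefusion F (AM22) by total F (motavizumab). Total F alone hides the loss, so use this ratio to choose the batches you stain.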